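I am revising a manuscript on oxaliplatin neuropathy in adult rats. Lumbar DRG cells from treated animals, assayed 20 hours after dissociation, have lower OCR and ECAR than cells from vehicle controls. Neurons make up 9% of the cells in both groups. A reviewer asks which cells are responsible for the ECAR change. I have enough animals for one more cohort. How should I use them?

The standard response is to purify, assuming that abundant glia must supply much of ECAR. Yet their contribution to both rates can be minimal, and purification may discard large neurons.

Since the evidence is thin, measure that contribution in both groups. Rinse neurons off uncoated sister wells shortly after plating, then assay alongside unrinsed wells at 20 hours. Confirm with NeuN and DAPI that non-neuronal cells remain plentiful. Scale their background-corrected rates to the non-neuronal count of unrinsed wells. If these are too small to explain the decline, keep your mixed cultures.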